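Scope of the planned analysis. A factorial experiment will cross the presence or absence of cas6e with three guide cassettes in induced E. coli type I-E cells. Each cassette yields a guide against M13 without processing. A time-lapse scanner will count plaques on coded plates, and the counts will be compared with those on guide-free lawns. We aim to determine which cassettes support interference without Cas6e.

The scanner still measures plaques, and these cas6e deletions can show no plaque protection while reducing target-plasmid transformation about tenfold. Every unprotected combination will therefore receive a second measurement beside its parent.

After induction, we will separately electroporate 10 ng of empty vector, protospacer-and-PAM target, and a single-mutation escape plasmid, in at least three repeats. We will compare selected colonies per microgram within strains, expecting the parent to drop roughly 100-fold. A target-only drop will count as residual interference. We will record interference as undetectable only when that drop is absent and the parent works.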